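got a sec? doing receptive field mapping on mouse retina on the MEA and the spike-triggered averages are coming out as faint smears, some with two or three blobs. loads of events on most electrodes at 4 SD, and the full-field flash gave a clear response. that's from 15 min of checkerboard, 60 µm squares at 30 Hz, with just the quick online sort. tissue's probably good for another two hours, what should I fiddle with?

Most likely the online sort is lumping cells together, giving several blobs, while noise crossings wash them out. Keep the checkerboard running and save raw data plus frame triggers so you can sort properly later.

Meanwhile, recompute STAs on three or four good electrodes using only the biggest spikes, above about 6 to 8 SD. View individual lags back to 300 ms, since averaging across lags can cancel the signal.

- If single blobs emerge, it's sorting. Leave the stimulus alone and collect 45 to 60 minutes.
- If they're compact but faint, you need more drive or more spikes. Try ten minutes of full-contrast, 100 µm squares at 15 Hz.
- If they're still smeared, check focus at the photoreceptors, then dropped frames and the random seed. A flash response tests none of these. If the first two minutes look better than all fifteen, suspect slipping frame alignment.

Give the fiddling 20 minutes at most, then commit to an hour with the best settings. If nothing helps, map with flashed bars at several orientations. Keep perfusion and temperature steady, and repeat the flash between blocks to check that the retina is holding up.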